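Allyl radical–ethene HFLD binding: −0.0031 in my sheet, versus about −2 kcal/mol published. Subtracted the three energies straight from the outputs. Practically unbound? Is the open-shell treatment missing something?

Your number is almost certainly in hartrees, the unit the outputs use for total energies. Multiplying −0.0031 by 627.51 gives −1.95 kcal/mol, which matches the published value of about −2. The complex is weakly bound, as expected, and nothing here suggests a problem with the open-shell treatment.

Add a conversion column to the sheet and keep at least six decimal places until after the subtraction, since 0.0001 hartree is already 0.06 kcal/mol. For a closer comparison, match the paper's counterpoise treatment and its use of frozen or relaxed monomers.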